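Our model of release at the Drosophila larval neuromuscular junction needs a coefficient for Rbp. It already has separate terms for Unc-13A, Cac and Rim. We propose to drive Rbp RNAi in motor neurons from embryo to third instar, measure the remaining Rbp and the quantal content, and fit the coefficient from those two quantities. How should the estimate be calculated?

Assume for illustration that release, relative to control, follows

ln Q = a ln R + b ln U + c ln C + d ln M,

where R, U, C and M are the remaining fractions of Rbp, Unc-13A, Cac and Rim. The proposed estimate, ln Q / ln R, equals a only when the other terms vanish.

Here they do not. Rbp RNAi brings U to about one-third, cuts unc-13 mRNA roughly in half, and reduces cac and Rim transcripts. My own guess is that the neuron regulates these components as a group. Unc-13A loss alone inflates the estimate by roughly b ln(1/3) / ln R.

The fit therefore needs partner measurements. Sum each partner's staining within Brp-marked active zones, and run efficiency-corrected qPCR on sorted neurons, including an unrelated gene. Match controls for driver, transgenes and insertion site, and replicate sufficiently to see a 30–50% reduction. Include unc-13 RNAi for comparison, remembering that it also lowers cac and Rim mRNA. Restoring Unc-13A in the Rbp knockdown may help constrain b.

Enter this genotype in the model as a combined perturbation, and leave a unassigned until the other terms are constrained.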